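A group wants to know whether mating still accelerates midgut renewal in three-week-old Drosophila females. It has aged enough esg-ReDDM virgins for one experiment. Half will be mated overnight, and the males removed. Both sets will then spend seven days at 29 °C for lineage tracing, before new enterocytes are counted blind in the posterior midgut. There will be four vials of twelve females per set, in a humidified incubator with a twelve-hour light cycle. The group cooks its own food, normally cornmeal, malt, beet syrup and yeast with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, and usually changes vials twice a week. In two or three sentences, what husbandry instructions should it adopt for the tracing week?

The flies will be three weeks old when tracing starts, and will then spend a week at 29 °C. ReDDM marks cells that retain the red histone label after losing the progenitor's green signal. It records new enterocytes whatever prompted them, so repair after infection or poor food will count just like growth after mating. We should therefore ask what else will differ between the vials.

Crowding is unlikely with twelve females, and the males will be gone, so continued harassment is excluded. Light and humidity are shared. Age and warmth may raise background renewal, but they apply to both sets, and the warmth is needed to release the labelling system from Gal80.

The recipe also looks reasonable. It supplies yeast for egg production, and Nipagin with propionic acid at these levels should restrain spoilage over short periods. Adding antibiotics or more preservative would alter gut microbes and perhaps feeding, an untested change in the group's only experiment. Live yeast paste would introduce another variable.

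What does differ is the fate of the eggs. Those from mated females hatch in under a day at this temperature, and by the third or fourth day growing larvae can churn the surface into a wet paste. Virgins' eggs never hatch, so their undisturbed food may instead develop a bacterial film. With twice-weekly changes, the two sets could be eating quite different things, and ageing flies could get stuck on either surface.

Changing every two days should remove the adults while larvae are still small and microbial growth is limited. Daily changes would probably add little, while doubling the handling. Brief transfers should not cool the flies enough to interrupt labelling.

Keep both sets at 29 °C on the usual food from one batch, without added live yeast, and tip them into fresh vials without anaesthesia at the start and on days two, four and six. As precautions, use prewarmed vials free of condensation and record deaths per vial at each transfer. I am fairly confident that this will keep food deterioration from mimicking or masking an effect of mating.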